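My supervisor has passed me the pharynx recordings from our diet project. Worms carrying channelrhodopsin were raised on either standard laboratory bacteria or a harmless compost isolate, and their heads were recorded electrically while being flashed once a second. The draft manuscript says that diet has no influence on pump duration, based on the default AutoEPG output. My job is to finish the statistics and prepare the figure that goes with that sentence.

That sentence claims more than we have measured. The customary interval runs from the onset spike, E, to corpus repolarization, R. If diet keeps the terminal bulb contracting longer, we might never see it there. I remember that blocking L-type channels with nemadipine-A can stretch paced wild-type pumps in a way that shows only when timing continues to the bulb's own spike, r.

So the figure needs t(r) − t(E). With diets concealed and each train's first five pumps removed, I will inspect the whole gap between R and the next pump for a faint, consistent deflection in R's direction. The software cannot be trusted to find it. Uncertain cases stay empty, since borrowing R would recreate the problem. I will plot one mean per worm, test two-sided, and list E-to-R, R-to-r and the proportion scorable for each diet.

The precedent is a single drug, with mixed results in other hands, so I want grinder movies as an independent check. Until then, the draft can say only that we detected no change in E-to-R.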